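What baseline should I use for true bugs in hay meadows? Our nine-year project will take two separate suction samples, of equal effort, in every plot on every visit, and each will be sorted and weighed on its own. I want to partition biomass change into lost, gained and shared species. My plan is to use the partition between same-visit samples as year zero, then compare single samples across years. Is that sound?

Yes, it is. Trouble arises when a survey has just one sample per plot and people estimate noise by shuffling years at fixed totals, which builds real decline into the baseline. Randomly halving samples is a substitute for replicates in that situation.

You will have two real samples from every plot and visit. Their differences measure sampling noise directly, contain no between-year change, and involve the same effort as your comparisons across years. Use their partition as lag zero and fit the trends for lost, gained and shared species as planned.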